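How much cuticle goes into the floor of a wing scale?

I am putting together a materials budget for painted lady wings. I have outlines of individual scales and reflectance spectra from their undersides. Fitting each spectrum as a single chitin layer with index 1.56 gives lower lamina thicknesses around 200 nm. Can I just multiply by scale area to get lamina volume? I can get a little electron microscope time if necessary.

Your spectra arise from interference across the lamina, but real laminae tend to reflect 40–80 nm redder than their sections imply, which tilt and metal coating cannot explain. Fitted thickness consequently exceeds sectioned thickness by about 20–25 nm.

Use volume = area × (fitted thickness − offset). Your 200 nm provisionally becomes 175–180 nm, cutting volume by roughly a tenth.

Reports vary among labs, so spend that microscope time sectioning scales of several thicknesses whose spectra you have. Estimate the offset from some, and confirm it on the rest before totaling your budget.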